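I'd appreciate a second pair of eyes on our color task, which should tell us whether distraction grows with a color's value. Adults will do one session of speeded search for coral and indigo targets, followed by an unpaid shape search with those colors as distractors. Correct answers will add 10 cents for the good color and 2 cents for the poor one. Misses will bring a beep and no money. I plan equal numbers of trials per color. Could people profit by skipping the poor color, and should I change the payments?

Your payments suit your question. The difficulty you have in mind arises when correct answers lose money. Skipping then pays better than responding, which tempts the experimenter to charge even more for misses. That charge makes attending profitable again and defeats a study of punished attention.

In your task, even the poor color earns 2 cents when found and nothing when missed. Responding is the better choice on every trial, and rewarding attention by different amounts is exactly what you intend.

Use the ordinary design for comparing high and low rewards. Make coral the valuable color for half your participants and indigo for the rest. Present both equally often in random order, show the earnings after each correct answer, and keep the beep. In the shape search, tell people that color is irrelevant and that no money is at stake. For each person, subtract mean correct response time with the 2-cent distractor from that with the 10-cent distractor, then estimate the average difference and its confidence interval. Go ahead and program it as planned.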